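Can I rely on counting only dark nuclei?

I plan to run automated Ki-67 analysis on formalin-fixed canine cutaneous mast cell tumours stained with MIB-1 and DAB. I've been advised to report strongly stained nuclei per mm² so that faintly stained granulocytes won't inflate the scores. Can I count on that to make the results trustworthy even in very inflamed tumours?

No. Strong-nucleus density matches manual hotspot scores better than percent positive does, but that also holds without marked inflammation, so it doesn't show that granulocyte bias is removed. It misses paler proliferating tumour cells too.

Identify about 100 positives on inflamed slides, noting intensity. If nearly all are tumour cells, count all positives. If non-tumour cells are common but rarely strong, try your measure alongside the usual ones. If they're often strong or unidentifiable, try KIT/Ki-67 double labelling. Unless you count mast cells alone, flag tumours with marked inflammation or abundant reactive stroma as unreliable.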